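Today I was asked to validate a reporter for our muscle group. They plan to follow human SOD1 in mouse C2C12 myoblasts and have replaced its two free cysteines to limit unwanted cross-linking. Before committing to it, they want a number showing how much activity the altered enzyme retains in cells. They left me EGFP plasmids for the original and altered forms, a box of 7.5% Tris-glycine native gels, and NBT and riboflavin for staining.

I need an assay in which a dead reporter would actually look dead. These supplies may not give me one, because mouse SOD1 and SOD1-EGFP migrate too closely on such gels to be measured independently. A green band could line up with clearing that the myoblasts' own enzyme produced. If that contribution matched the reporter's, I would report about twice the true activity.

So my first job is cloning both forms, plus inactive G85R, as tdTomato fusions. The group can still use EGFP under the microscope and on denaturing blots.

I cannot take separation for granted in C2C12, since the case for tdTomato is qualitative and comes from just one line and gel system. I will overlay the fluorescence and stain images and require blank fusion positions in the stained G85R and untransfected lanes. Failing that, I will try another run length or gel percentage.

After a dilution series establishes linear loading, my number will be background-subtracted fusion clearing divided by fluorescence, relative to the original form. I will count the same species in both and list their dimer fractions separately.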